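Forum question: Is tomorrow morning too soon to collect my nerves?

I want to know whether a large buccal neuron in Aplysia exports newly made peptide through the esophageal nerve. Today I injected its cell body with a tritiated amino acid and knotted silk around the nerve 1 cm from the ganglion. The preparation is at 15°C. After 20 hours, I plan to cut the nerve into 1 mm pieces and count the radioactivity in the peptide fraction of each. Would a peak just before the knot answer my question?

Best answer: Collect at 20 hours as planned, keeping the pieces in order. Fast transport in cool Aplysia tissue covers a few centimeters a day, so there should be time for the cell to make labeled peptide and deliver it to a knot 1 cm away.

A longer wait matters when you immunostain a tied nerve to find out which end its cell bodies are at. An antibody sees the peptide that already fills the axons on both sides, and new arrivals may make no visible difference. In that experiment, you keep the animal alive for three days and look for fading on the disconnected side, probably caused by degeneration.

You, however, put a radioactive precursor into one known cell. Your nerve started with no label, so nothing has to fade before you can see a signal. Transport itself produces what you count, and its speed is a sound guide to timing.

Plot counts against distance, using pieces beyond the knot as background. A clear peak on the ganglion side supports export along that nerve.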